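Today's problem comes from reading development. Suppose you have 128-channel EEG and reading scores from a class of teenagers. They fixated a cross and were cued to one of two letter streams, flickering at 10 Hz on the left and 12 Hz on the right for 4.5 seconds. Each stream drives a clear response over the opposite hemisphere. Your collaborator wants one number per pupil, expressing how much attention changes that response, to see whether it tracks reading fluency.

Notice that the streams sit on opposite sides, and that so far we have located only their responses. Our score needs the place where attention changes them. That can be ipsilateral to the stream, far from the peak. Score the strongest electrodes and you might correlate reading with little more than noise. Pooling conditions to choose them avoids circularity, but still assumes that attention scales a fixed map. Evidence for ipsilateral effects is thin, and contralateral gain also occurs, so we search everywhere.

First, remove the opening half second, detrend, and Fourier transform the remaining four seconds, which hold whole cycles of both tags. At every electrode, use each condition's single-trial coefficients F to calculate evoked power, |mean(F)|², and inter-trial coherence, |mean(F/|F|)|. Subtract unattended from attended for each pupil, stream and measure.

Next comes the crucial step, a cluster-based permutation test. Give each electrode about seven neighbours, including connections across the midline. Threshold paired t-values at p < .05 and add up adjacent values of matching sign. Randomly flip the signs of pupils' whole difference maps at least 1,000 times, recording the largest absolute sum each time. A real cluster's absolute sum must beat that distribution's 95th percentile, with further correction for the several tags and measures.

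Now plot attended, unattended and difference maps together. Pure gain gives a difference resembling the response. Inspect adjacent frequency bins too, because spontaneous alpha is stronger ipsilateral to the attended side, whereas a stimulus-driven effect should peak narrowly at the tag. Remember that clusters establish neither exact borders nor cortical sources.

Finally, score each pupil using clusters found from all the other pupils, since including their own data inflates the estimate. Average within the cluster, convert power to amplitude by taking its square root, and compute (attended − unattended)/(attended + unattended). That is the number to relate to reading fluency.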